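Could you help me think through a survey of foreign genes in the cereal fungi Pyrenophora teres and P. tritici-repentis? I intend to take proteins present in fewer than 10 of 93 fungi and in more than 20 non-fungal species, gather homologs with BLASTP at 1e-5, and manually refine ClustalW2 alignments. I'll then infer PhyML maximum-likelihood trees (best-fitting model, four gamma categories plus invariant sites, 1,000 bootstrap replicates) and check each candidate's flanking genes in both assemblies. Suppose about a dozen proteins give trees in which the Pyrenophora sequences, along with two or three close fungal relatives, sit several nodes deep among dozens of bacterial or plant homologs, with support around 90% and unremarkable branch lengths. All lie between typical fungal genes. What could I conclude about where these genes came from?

The key evidence is the nesting. Vertical inheritance would require these genes to be ancient, lost from nearly all other fungi, and also misplaced inside a foreign clade.

Could the tree-building method cause that misplacement? Methods tend to disagree over weak nodes and long branches, and a biased model can give high bootstrap values. But your branches are ordinary, you have modelled rate variation, and dozens of homologs surround the fungal sequences. Moving them out would mean overturning several nodes, so another reasonable method might change their nearest neighbour but is very unlikely to change the kingdom they fall within. Fungal flanking genes in both assemblies also establish that they belong to these genomes.

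You can conclude that these dozen genes were very probably acquired horizontally from bacteria or plants, with the surrounding clade indicating the broad donor group in each case. Their presence in close relatives most simply places the transfers in a common ancestor of those fungi, before P. teres and P. tritici-repentis diverged.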